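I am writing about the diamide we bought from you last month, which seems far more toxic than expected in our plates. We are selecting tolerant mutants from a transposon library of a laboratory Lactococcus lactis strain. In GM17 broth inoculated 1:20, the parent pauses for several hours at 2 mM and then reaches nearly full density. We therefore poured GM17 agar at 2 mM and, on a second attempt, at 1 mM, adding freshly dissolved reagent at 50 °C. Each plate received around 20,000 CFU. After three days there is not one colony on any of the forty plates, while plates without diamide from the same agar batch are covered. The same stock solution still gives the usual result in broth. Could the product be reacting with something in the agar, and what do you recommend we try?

The likeliest explanation is that both doses are too high for isolated cells. Diamide can block colony formation far below the dose that merely delays a broth culture, so we recommend a pilot around 0.2 mM, a tenth of your broth dose. Your broth result suggests the stock is sound, and a reaction with the agar would normally use up diamide and make the plates less toxic.

Diamide is consumed as it oxidises thiols. A 1:20 inoculum supplies roughly 100 million cells per mL, which can reduce it together, and the pause probably represents the time this takes. Your 20,000 scattered cells probably cannot do that, as diffusion keeps replacing what they remove, so even 1 mM may be well above what a tolerant mutant can withstand alone. A second possibility is that air adds to the oxidative stress on plates, compared with static broth. An inhibitory product formed in warm agar is much less likely.

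The right dose for your strain on GM17 may differ, so we suggest the following before you use more library.

1. Pour plates at 0, 0.05, 0.1, 0.2, 0.3, 0.4, 0.7 and 1 mM, with any antibiotic you use in the screen, and spot parent dilutions on them. Incubate one set in air and another anaerobically. If the anaerobic set does much better, select under those conditions.

2. Alongside, inoculate broth containing 0, 1 and 2 mM diamide with the parent at 1:20 and at tenfold steps down to about 1,000 cells per mL. If only the dense cultures recover in diamide, density is the explanation, with no agar involved.

3. If dilute cells grow in broth but fail on both sets at the same concentration, spread diamide onto cold, set plates and let it diffuse in. Growth there would implicate the warm addition.

4. Refine the dose with 20,000 parent CFU spread per plate, since crowded spots protect themselves. Use small steps, because a twofold change either way can give background growth or empty plates. Select at the lowest concentration that leaves almost no colonies, and one step either side, looking for discrete library colonies without small satellites. Use fresh plates, protect them from light and pick over two to three days, as longer incubation risks spontaneous mutants.

Restreak candidates without diamide, then retest them beside the parent at equal density, since many may prove no more tolerant. If plates give no clean cutoff, enrich the library through three or four dilute broth passages at a partly inhibitory dose, then isolate colonies on plain GM17.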